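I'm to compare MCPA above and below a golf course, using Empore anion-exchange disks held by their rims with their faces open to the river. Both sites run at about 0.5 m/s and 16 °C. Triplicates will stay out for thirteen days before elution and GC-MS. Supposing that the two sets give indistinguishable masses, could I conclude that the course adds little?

Unequal flow would be the usual objection, but the sites match in both speed and temperature.

I'm less comfortable with leaving an exposed collector out for so long. Whatever accumulates a record has to stay intact, and keep accumulating, until I fetch it. Otherwise similar readings may just mean two poor records.

In water like ours, bare disks can start to lose their structure at around seven days, cause unknown. By day 13 I could struggle to process them, and scatter could hide a real difference. They also approach equilibrium sooner than covered disks, so early runoff may be underrepresented. I might clear the course wrongly.

So I couldn't draw that conclusion. Bare disks belong in screens of one to four days. I'll fit 0.2 µm polyethersulfone membranes and calibrate that assembly for MCPA. Even covered disks can be halfway to equilibrium in six days for some herbicides, but MCPA can take much longer, so I'll split the thirteen days only if its measured half-time requires it, and note every disk's condition before comparing sites.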